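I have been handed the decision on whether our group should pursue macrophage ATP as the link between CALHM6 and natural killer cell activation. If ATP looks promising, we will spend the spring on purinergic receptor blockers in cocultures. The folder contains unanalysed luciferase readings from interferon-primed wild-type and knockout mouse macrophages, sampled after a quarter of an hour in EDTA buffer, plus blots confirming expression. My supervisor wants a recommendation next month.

My recommendation depends on whether this assay could have detected CALHM6-dependent release, and I doubt it could. Unlike CALHM1, CALHM6 yields no measurable ATP after a short spell without calcium. It probably sits in internal membranes until recruited, which those blots would not reveal. I could end up abandoning the project over a false negative.

I will request fresh, resting cells of both genotypes and plate them equally in medium with normal calcium. They will spend three hours at 37°C with 100 ng/ml LPS, 50 µg/ml poly(I:C) and, to preserve the accumulating ATP, 1 mm-free-of-chelator medium supplement of ARL 67156 at a final concentration of 1 mM. Companion wells will get only the inhibitor, and I will change no medium before sampling.

I will calculate (stimulated − unstimulated wild type) − (stimulated − unstimulated knockout). A reproducible nanomolar excess without extra LDH release would justify the blocker work, although it would not yet show that natural killer cells respond. The evidence behind these conditions is thin, so before accepting a negative I will check ATP spike recovery and try several collection times.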